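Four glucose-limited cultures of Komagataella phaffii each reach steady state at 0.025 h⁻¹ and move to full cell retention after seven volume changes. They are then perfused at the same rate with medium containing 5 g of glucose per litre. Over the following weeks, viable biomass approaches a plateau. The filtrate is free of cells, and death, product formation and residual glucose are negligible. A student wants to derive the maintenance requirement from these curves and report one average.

Glucose arrives at D × CS, the perfusion rate times the feed concentration. Viable biomass X consumes it at X(μ/YXS + mS), where μ is growth rate, YXS is maximum yield and mS is maintenance. As μ approaches zero, mS = D × CS/X, here 0.125/X per hour with X in grams per litre.

Averaging assumes that the cultures share one mS. This can fail when some linger in the slow chemostat, which can raise their later maintenance. These four all switched at seven volume changes, so calculate mS from each fitted plateau and average as usual.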